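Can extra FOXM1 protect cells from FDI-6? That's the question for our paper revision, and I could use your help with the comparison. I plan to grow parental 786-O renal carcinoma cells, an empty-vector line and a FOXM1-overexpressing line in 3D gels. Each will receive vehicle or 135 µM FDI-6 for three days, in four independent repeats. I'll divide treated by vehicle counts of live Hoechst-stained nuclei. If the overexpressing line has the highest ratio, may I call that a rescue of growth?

First establish that your ratios measure cell number. In 786-O gels, three days of 135 µM FDI-6 leaves about half the cells with no nucleus detectable by live Hoechst. Your engineered lines might be affected to different degrees. If extra FOXM1 merely kept nuclei visible, you could see an apparent twofold rescue with no additional cells.

1. On day three, stain all six groups for 30 minutes with 2 µM calcein-AM, which shows live bodies, and 4 µM ethidium homodimer-1, which labels dead cells. Add 5 µg/mL Hoechst 33342 with 8 minutes remaining.

2. Display the fluorescence over transmitted light and examine about 100 cells per group through their full depth. Look for treated bodies without Hoechst where equally deep vehicle cells stain clearly.

3. If you find them, count bodies in every group. Start by trying calcein outlines with no requirement for a nucleus, and add cells evident only by ethidium or transmitted light. Keep thin, protruding shapes, and tally unresolvable clusters separately as colonies. Calcein works for colony outlines, but its recovery of these individual cells remains to be shown, so check against manual counts blinded to line and treatment.

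4. Group DNA pieces by the body containing them, so that fragments cannot pose as extra cells. For each group, give the fractions with undetectable and fragmented nuclei alongside the size of visible nuclei.

5. Wash, fix, permeabilize and restain with a far-red DNA dye. Should the missing nuclei show up, use this protocol throughout. Should they remain absent despite good vehicle staining, report nuclear loss and run a separate viability test.

6. Calculate treated-to-vehicle ratios from the validated counts within each repeat, and compare overexpression with empty vector.

Claim a rescue of cell number if the advantage holds in those ratios, and describe any change in nuclear visibility as a separate finding.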